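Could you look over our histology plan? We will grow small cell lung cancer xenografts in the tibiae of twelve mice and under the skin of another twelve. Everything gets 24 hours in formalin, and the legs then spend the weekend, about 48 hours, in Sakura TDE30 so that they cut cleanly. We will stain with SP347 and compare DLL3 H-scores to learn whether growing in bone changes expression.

A quick comparison could credit the bone environment with a change made by acid, because only the tibiae get decalcified. In formalin-fixed cell blocks, 24–48 hours in TDE30 weakens true granular cytoplasmic DLL3 staining. It can also give negative cells membranous staining, though the only basis for that is one cell line, judged without counts. Neither effect is established in bone, so test your own process.

1. Switch to Kristensen solution, 1:1 8 N formic acid and 1 N sodium formate, pH 2.2. Cell blocks show no detectable loss after 24–48 hours in it.
2. Fix known negative and low-positive subcutaneous tumours in formalin for 24 hours, and halve them.
3. Decalcify one half of each for the longest time any leg will get, leaving the other untreated.
4. Stain all halves with SP347 and a negative reagent control.

New staining in the negative tumour means false positives, and matching staining in the reagent control points to detection background. Fading in the low-positive tumour makes weak and negative scores unreliable.

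Compare the sites only if both controls are unchanged. Otherwise, fix the process before committing the legs.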